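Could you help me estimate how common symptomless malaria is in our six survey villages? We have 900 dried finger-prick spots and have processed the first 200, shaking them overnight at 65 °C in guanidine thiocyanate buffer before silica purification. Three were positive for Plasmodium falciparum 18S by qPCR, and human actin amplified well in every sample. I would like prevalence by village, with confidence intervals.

Re-extract before estimating prevalence. Overnight heating in that buffer can make scarce parasite DNA undetectable while human DNA recovery improves, so actin cannot validate your negatives. Lyse spare spots for one hour at 65 °C, then bind, wash and elute immediately. Include a blank and a spot with about 2,000 parasites/mL in every batch, and accept negatives only when that positive amplifies. The evidence is limited to cultured parasites in one laboratory, so compare both timings on three such spots in duplicate, judging by parasite Ct. Calculate village prevalence from the new extracts.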